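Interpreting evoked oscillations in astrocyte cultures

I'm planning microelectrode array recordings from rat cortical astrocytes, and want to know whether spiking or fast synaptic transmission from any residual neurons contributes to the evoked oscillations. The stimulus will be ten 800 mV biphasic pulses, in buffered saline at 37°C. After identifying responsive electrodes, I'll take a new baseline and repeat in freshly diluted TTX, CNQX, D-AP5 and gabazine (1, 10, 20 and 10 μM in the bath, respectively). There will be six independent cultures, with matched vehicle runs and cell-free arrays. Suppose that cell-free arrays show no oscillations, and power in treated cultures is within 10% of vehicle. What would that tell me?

It would tell you that neuronal spiking and fast synaptic transmission contribute little, if anything, to the measured oscillation power.

At these concentrations, TTX blocks sodium spikes in cortical neurons, while CNQX, D-AP5 and gabazine block most AMPA/kainate, NMDA and GABA-A receptor activity. If residual neurons drove the response through those routes, power should fall sharply. The matched vehicle runs account for rundown and solution changes, and the silent cell-free arrays argue against a signal from the equipment or saline alone.

Report the treated-to-vehicle ratio with its confidence interval across the six cultures, since that sets how small a contribution you can exclude.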